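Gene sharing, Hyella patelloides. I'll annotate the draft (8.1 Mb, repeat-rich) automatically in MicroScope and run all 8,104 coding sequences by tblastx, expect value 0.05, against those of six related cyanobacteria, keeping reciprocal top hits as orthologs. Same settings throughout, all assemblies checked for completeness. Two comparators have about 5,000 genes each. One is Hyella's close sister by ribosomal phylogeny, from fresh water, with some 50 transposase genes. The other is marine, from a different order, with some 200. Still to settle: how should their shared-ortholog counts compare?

The freshwater sister should share clearly more orthologs with Hyella, probably by several hundred or more as a rough estimate. With equal gene numbers and comparable completeness, recent common ancestry matters more than shared habitat.

Could Hyella's repeats inflate the marine strain's count through transposase matches? Reciprocal top hits allow each gene only one partner, so even if every transposase paired up, the marine strain would gain only about 150 over the sister. The real gain will be smaller, because near-identical copies tend to collapse to a few reciprocal pairs per family. That is too little to close the expected gap, so the sister should still rank higher.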